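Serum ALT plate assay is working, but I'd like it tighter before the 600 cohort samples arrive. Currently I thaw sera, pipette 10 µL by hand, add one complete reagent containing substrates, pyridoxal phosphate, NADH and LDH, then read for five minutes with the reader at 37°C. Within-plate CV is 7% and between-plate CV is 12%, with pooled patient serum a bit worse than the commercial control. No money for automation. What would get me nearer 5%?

I'd switch to a two-reagent format. Pyridoxal phosphate needs time to activate apo-ALT, and LDH to clear endogenous pyruvate. Both are probably happening during your read, while the plate is still warming.

- Incubate serum with everything except 2-oxoglutarate for 10 minutes at 37°C, then start with prewarmed 2-oxoglutarate (15 mM final) by multichannel. Shake, and omit the first 60 to 90 seconds from the fit.
- Mix and spin thawed sera, then reverse pipette 20 µL in duplicate, diluting any that exhaust the NADH.
- Run single-use aliquots of pooled serum in quadruplicate on every plate. Normalise to these if plate shifts persist, checking against the commercial control.

Try a full plate of pool first. Edge patterns suggest temperature, while random scatter suggests pipetting or bubbles.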